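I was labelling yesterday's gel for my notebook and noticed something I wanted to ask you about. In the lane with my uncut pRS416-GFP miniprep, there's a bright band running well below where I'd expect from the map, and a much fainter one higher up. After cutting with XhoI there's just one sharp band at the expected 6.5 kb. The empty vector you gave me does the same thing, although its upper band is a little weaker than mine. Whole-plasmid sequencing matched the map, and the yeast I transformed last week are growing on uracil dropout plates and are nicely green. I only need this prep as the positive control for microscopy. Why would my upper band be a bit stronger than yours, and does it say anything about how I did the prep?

Your prep most likely has slightly more nicked plasmid than mine, which is normal variation and doesn't mean you did anything wrong. The bright band is supercoiled DNA, which is compact and runs ahead of its true size. A single break in one strand relaxes it into an open circle, which runs higher.

A little extra nicking can come from more vigorous mixing, an older culture or freezing and thawing. You may also simply have loaded more DNA, in which case your lower band will be brighter too. Plasmid dimers can run up there as well, but both forms cut to the same 6.5 kb band, just as you saw with XhoI.

With a clean digest, matching sequence and green yeast, your positive control is ready for microscopy. Label the bands "supercoiled" and "probably open circular".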